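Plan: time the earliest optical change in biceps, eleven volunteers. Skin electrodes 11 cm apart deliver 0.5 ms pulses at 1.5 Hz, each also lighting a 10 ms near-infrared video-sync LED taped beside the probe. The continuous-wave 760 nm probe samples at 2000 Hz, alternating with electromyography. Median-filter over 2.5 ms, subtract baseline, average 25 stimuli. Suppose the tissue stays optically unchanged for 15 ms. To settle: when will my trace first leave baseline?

From the muscle's point of view, each stimulus brings a brief current, an action potential, calcium release and then contraction, with optical properties assumed constant for the first 15 ms. During the first 10 ms, however, the tissue is also illuminated by the sync LED. Its near-infrared photons scatter through skin, fat and muscle just as the probe's do, and some will reach the detector through the tissue or along its surface.

Electrical pickup is one candidate for an early deflection. At 2000 Hz, a 0.5 ms pulse occupies only one or two samples, which a five-sample median filter largely rejects. Amplifier recovery would have to last for three or more samples to survive. That is possible, but it is the lesser concern for an optical channel.

The LED flash occupies about twenty samples and passes through the median filter almost intact. Subtracting the prestimulus baseline cannot remove it, and averaging 25 stimuli preserves it while reducing random noise about fivefold. An unmodulated continuous-wave detector cannot distinguish this light from its own source. A narrow optical filter could reject a sufficiently different wavelength, but none is specified. Since early physiological changes are small, even leakage of roughly a fraction of a percent of the detected light could matter, and an adjacent LED could easily exceed that.

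The trace will therefore most likely leave baseline at about 0 ms, within a sample or so of the stimulus. It will show a roughly 10 ms plateau of increased light, or apparently reduced absorbance, before the true response begins after 15 ms. The LED should be moved away and optically shielded, or replaced by electronic synchronisation. Recording on the arm with the LED flashing and the electrodes disconnected will confirm the leak, and stimulating with the LED off will reveal the tissue's onset and any residual electrical pickup.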